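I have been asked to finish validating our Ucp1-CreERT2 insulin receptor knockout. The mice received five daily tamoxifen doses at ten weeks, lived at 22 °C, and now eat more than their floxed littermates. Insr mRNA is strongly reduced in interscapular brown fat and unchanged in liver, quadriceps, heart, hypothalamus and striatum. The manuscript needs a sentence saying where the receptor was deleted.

My first thought is to add kidney and cortex, but I would still be testing only places I can think of. This driver can recombine in a small fraction of choroid plexus cells, and neither brain sample tests that structure. Even in a piece containing it, losing cells that supply 2% of the transcript would shift qPCR by just −log2(0.98), or 0.03 cycles.

So I should look before choosing more tissues. I will cross our driver to Rosa26-tdTomato, match age, dosing and temperature, and include Cre-negative mice and uninduced carriers. I will survey organs under the fluorescence stereomicroscope, then section them, keeping the ventricles and plexus intact. Because reporters can recombine more readily than Insr, each positive site needs its own deleted-allele PCR in our knockouts.

The plexus expresses Insr, so deletion there would call for an independent driver or local deletion before we attribute feeding to brown fat. The evidence for plexus labeling is thin and establishes no functional effect.

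For now I will write: "Insr mRNA was reduced in brown fat but not detectably in liver, quadriceps, heart, hypothalamus or striatum. Sparse reporter recombination has been described with this driver in choroid plexus, which we did not examine."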